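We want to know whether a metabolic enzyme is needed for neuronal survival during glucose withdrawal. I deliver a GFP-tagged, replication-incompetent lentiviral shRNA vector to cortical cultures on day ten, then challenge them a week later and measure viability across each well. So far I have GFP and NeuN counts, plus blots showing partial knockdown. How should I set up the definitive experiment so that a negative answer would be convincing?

Add freshly prepared hyaluronidase at a final 30 U/mL together with both knockdown and control vectors, and leave it for no less than two days. Hyaluronan around ten-day-old neurons probably keeps vector away from some, and those cells retain your target, diluting any whole-well effect. Digestion should recruit more neurons without itself causing appreciable death. Confirm neuronal GFP coverage and knockdown before trusting a negative answer. Safety evidence is slim, so run the glucose challenge with and without hyaluronidase, reducing or omitting it if control survival shifts.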